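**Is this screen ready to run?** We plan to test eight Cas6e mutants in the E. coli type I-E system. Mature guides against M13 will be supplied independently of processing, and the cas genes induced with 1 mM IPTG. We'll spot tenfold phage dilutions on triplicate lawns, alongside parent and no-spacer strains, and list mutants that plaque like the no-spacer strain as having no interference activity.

**Best answer.** The obvious objection is that Cas6e mutants may simply lack mature guides, but your independent supply deals with that.

I'd question using a single pass mark, suited to an intact system, to declare damaged ones inactive. Below a test's threshold, a little and none look identical. Long segments of rat lymph vessel seem indifferent to pressure gradients that slow contractions in short ones, probably because too little shear develops, yet they respond when their signalling is boosted.

Your threshold is stopping a plaque. Partial defence probably gets overrun during the many infection cycles involved, so your list could include working mutants and make dispensable residues look essential.

So, not yet. Plaques can miss residual interference even though the parent gives at least a 10,000-fold effect on M13 and only about 100-fold on plasmids. The evidence is narrow, but transformation is the better test.

Induce before preparing competent cells, then electroporate 10 ng each of empty vector, a target plasmid with a functional PAM, and a seed-mismatch escape version. Use three independent batches. Calculate log10(empty/target efficiency) and subtract the no-spacer value. The parent should score near 2, and the escape plasmid should behave like empty vector. Count any reproducible, target-specific drop as activity.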